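Few connections in clean paired recordings might suggest that a brain circuit is sparse. But the approaching pipettes possibly leak nucleotides that suppress transmission, so the experimenter may have silenced connections before looking for them.

Likewise, normal cargo release suggests that cells tolerate an endosomal lipid probe, although it sequesters the lipid and scatters their recycling compartment. Both tools alter their subjects while reassuring signs persist.

Exercise.

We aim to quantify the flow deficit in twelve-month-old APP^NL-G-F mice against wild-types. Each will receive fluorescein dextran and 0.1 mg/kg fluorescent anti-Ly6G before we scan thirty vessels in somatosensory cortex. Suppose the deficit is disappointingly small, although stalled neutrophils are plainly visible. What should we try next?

Solution. No subject is observed free of the probe, so any action it has on living tissue is built into the baseline. The antibody matches the pipette solution or lipid probe. Visible stalls match the reassuring signs, since those remaining say nothing about those released. We might abandon a good model as too mild.

Unlike those tools, this one may improve function. A non-depleting labelling dose can raise flow in amyloid mice without raising it in wild-types, probably by weakening neutrophil adhesion. Results elsewhere are mixed, so check directly. Measure flow and plasma-shadow stalls in uninjected, age-matched mice given only dextran, and report that deficit. Next give antibody or isotype control to both genotypes and rescan the same vessels. Partial rescue should show as an antibody-specific narrowing of the gap.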